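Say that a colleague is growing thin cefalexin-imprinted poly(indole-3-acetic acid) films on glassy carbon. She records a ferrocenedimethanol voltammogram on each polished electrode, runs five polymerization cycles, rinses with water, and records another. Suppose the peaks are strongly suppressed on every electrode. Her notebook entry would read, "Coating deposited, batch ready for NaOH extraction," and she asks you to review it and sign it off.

Sign the entry and let her go on to extraction. Strong suppression of a dissolved probe's peaks after polymerization is the ordinary evidence that a coating has formed, and her scan of each polished electrode supplies the right comparison.

The choice of probe becomes a problem on this film when someone wants to measure rebinding after the template has been removed. At that stage the film clearly hinders ferricyanide, while ferrocenedimethanol and hexaammineruthenium respond faintly at best to returning cefalexin. A flat ferrocenedimethanol response could then be mistaken for a failure to bind.

Her second scan, however, comes before extraction, when the film suppresses all three probes. She also claims only that the coating is there. Ferrocenedimethanol answers that question perfectly well, and repeating the scans with another probe would not change the decision.

She should file the paired voltammograms as her record of deposition, rinse each electrode with 10 mL of ultrapure water, and extract it for 30 minutes in 2 mL of stirred 0.1 M NaOH at room temperature.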